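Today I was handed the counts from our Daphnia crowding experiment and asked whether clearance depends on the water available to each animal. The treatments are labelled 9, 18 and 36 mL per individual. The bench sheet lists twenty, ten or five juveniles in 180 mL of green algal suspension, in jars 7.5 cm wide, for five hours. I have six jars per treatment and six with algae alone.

Those volume labels make me check how the extra room was provided. Deepening or widening the water would change its depth-to-diameter ratio, which itself affects swimming and grazing. Here only the head count changed. Every jar held 180 mL at the same width, so geometry is common to all treatments.

I will do the ordinary analysis. Each jar's clearance is 180 × ln(Cc/Cg)/(5N) mL per animal per hour, with Cc the mean final control density, Cg its final density and N its animal count. Then I will compare treatments by one-way ANOVA, using jars as replicates.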